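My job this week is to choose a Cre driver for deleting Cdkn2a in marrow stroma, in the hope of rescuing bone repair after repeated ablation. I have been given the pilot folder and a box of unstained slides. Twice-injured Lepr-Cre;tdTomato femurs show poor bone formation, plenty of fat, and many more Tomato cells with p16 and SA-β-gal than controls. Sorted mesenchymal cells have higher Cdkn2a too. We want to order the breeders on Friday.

Adipocytes inherit the Lepr reporter, and after repeated injury they can carry most of these markers. I could therefore spend a year targeting the wrong cells. The qPCR cannot guide me, since sorting loses most adipocytes. Before ordering, I will co-stain both markers with perilipin and LepR, assign nuclei in z-stacks, and score adipocytes and perilipin-negative LepR-positive stroma separately. For each mouse, I need each type's density, share of positives, and positive fraction. Targeting stroma on these grounds requires its own fraction to exceed that in controls. Even then, any effect on repair needs testing.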